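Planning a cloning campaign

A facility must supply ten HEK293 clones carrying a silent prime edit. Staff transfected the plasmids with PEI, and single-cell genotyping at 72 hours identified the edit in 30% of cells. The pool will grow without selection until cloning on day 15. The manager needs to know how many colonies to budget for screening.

Base the budget on the edited fraction at cloning. Dividing ten by 0.30 suggests 34 colonies, but the fraction is likely to fall after 72 hours. Edited cells generally received the most PEI and DNA, and probably die or pause while their neighbors divide.

A lag of d doublings changes fraction p to p/[p + (1 − p)2^d]. For illustration, one lost doubling leaves about 18%, requiring roughly 57 colonies on average, plus a margin for chance. The evidence is narrow and toxicity is inferred, so measure every three days until readings settle, then divide ten by that value.

A decline does not establish that the edit is harmful. Mix sorted, recovered edited cells 1:1 with unedited sorted cells, and separately with parental cells. Steady ratios over twelve days implicate delivery.

If screening becomes too expensive, compare gentler reagents by their late yield, or integrate a puromycin-linked editor and select continuously. Use CAG, because an integrated CMV editor can underperform transient delivery. If editing is still low after a week, examine editor expression before ordering new guides.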